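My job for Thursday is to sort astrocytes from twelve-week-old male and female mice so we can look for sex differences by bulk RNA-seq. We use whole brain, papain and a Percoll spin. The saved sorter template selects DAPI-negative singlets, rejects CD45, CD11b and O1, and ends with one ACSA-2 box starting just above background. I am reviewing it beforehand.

That last box needs splitting, because it combines ACSA-2-high astrocytes with intermediate events that bring in vascular and neuronal transcripts. I might expect fragile neurons to be gone already, but DAPI cannot flag a fragment with no nucleus, and none of my exclusion antibodies targets neurons or endothelium. I'll backgate both populations onto scatter, use their contrasting positions to refine the dividing line, and sort only the high one, identically for both sexes. A practice sort should show very little Tubb3, Snap25 or Tie1 relative to unsorted suspension. Otherwise, I'll tighten further.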